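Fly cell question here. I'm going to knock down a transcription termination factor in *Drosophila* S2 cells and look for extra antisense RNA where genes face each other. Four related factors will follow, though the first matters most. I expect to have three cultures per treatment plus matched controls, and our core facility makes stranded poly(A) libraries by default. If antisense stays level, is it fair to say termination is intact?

No, level antisense wouldn't show that. In bloodstream-form *Trypanosoma brucei* Lister 427, poly(A) libraries miss the near doubling of antisense caused by losing histone variant H4v, while rRNA-depleted libraries miss the peaks caused by losing DNA base J. Those results don't establish what S2 cells do, but a similar split would let an affected knockdown pass as normal.

Start with your main knockdown and its control. Split DNase-treated RNA from each culture between stranded poly(A) and depleted preparations, using the kits you intend to keep. Count antisense relative to gene direction in 5 kb windows with 1 kb steps, trimming windows at gene boundaries. Convert to reads per million mapped reads, divide knockdown by control within each preparation, and look for both local peaks and broad rises.

If the profiles disagree by more than replicates do, retain both preparations. If both are flat, write "no detectable antisense change". If they show the same change in the same places, follow that effect with one. Begin each of the other four knockdowns with both.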